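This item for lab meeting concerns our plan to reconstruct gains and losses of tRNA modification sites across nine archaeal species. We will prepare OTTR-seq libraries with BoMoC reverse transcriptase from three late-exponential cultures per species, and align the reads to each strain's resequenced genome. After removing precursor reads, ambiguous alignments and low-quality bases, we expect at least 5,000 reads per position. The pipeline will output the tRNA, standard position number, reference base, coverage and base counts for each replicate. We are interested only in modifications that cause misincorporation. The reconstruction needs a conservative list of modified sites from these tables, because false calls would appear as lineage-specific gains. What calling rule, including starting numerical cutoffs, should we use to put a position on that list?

My first thought is to call any position with at least 5% mismatches in all three cultures, so I want to know what else could pass that test.

Sampling noise is no real threat, since 5% of 5,000 is 250 reads, far above ordinary sequencing error. Resequenced genomes deal with strain variants, and removing precursors and ambiguous alignments handles most confusion between gene copies. Silent modifications are outside our scope.

But I am still assuming that a reproducible mismatch means a modified base. OTTR relies on template jumping and terminal nucleotide addition, and BoMoC can add untemplated bases, so mismatches at read ends could be library artifacts. Truncated reads could put those inside the tRNA. The enzyme might also misread certain unmodified sequence contexts. Either error would repeat in every culture, and because sequences differ between species, it could look exactly like a lineage-specific gain. Neither depth nor replication tests this, and our tables contain no measurement of how these sequences read when unmodified.

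Could I estimate background from presumably unmodified positions? That gives me a typical error rate, but false calls would come from the exceptional contexts. Requiring known modification positions or conservation would discard the real gains we want. The more direct answer is to run unmodified transcripts through the same pipeline, and one pool restricted to tRNAs carrying candidates that vary among species keeps that affordable.

So I would nominate positions with at least 1,000 reads and at least 5% non-reference bases in each of the three replicates, excluding the tRNA's terminal nucleotides and CCA. Any candidate that implies a gain or loss goes on the list only if its matching in vitro transcript shows under 2% mismatch and every biological replicate is at least five times that background. I would code borderline or untested sites as unknown, reserving absence for well-covered positions below 2% in all replicates, so that strictness does not manufacture losses.

I expect most strong sites to survive and am fairly confident the list will be conservative, though the cutoffs are starting judgments and I cannot predict how many apparent gains will disappear.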